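A yeast geneticist would assume that matched stocks differ only where intended. Yet in crosses testing a gene that kills spores lacking it, a parent may carry a related gene that has become an antidote, probably by copying the killer's sequence. The killer then looks feeble.

I also read that mice engineered for targeting inhibitory neurons can seize after preparatory surgery alone, possibly because of their insertion, so killing those neurons gets too much blame. Both times, the stock's contribution is charged to the experiment.

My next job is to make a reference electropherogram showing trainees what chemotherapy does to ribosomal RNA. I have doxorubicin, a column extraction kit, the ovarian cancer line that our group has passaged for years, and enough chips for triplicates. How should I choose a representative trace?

I too would be letting one old stock stand for normal, and whatever it has acquired will appear in every replicate. Here the passenger could be Mycoplasma. Clean treated cells typically give diffuse fragments between 28S and 18S and below 18S, whereas infection can substitute a few sharp bands. By choosing the neatest trace, I could teach contamination and discard the real response.

Unlike the mice, my controls could look perfectly healthy. So I'll test the actual cultures for Mycoplasma by PCR, replacing them if positive, before interpreting any sharp band. Then I'll try 1–10 µM for 24–72 hours, and choose a trace from clean cells whose smear grows with exposure while untreated RNA stays intact.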